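A dish of reprogrammed rat fat cells that stains for O4 looks like a success, since O4 marks oligodendrocytes, the brain's insulating cells. But a single added factor, Sox10, can switch on O4 without completing the conversion. Count the stained cells, and you overrate the recipe.

Mouse geneticists face something similar with Aldh1l1, a marker used to aim gene deletions at the support cells called astrocytes. Schwann cells in the tongue's nerves express it too, so their contribution to an effect may be assigned elsewhere. In each case, a badge of identity has more wearers than its users supposed.

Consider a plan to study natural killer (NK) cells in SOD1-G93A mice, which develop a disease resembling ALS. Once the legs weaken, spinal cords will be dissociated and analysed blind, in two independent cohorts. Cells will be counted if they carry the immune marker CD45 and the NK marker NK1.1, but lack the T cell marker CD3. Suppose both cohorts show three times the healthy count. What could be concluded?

Everything hangs on one badge staying exclusive in a sick tissue. Like Aldh1l1, NK1.1 might belong to neighbours nobody considered, and like O4, it might appear when cells change state. The cord's scavenging cells, microglia and macrophages, already meet the other two criteria. Their response to disease could pass for an NK invasion in both cohorts.

Those scavengers can in fact carry NK1.1 in these mice, and microglia turn up the gene encoding it, which suggests that the staining is real. A tripled count would therefore show only that more cells fit the rule. Some laboratories do find NK infiltration and others don't, so the matter needs a direct check. Set microglia and macrophages aside using CX3CR1 and F4/80, and require two further NK markers, NKp46 and CD49b. If the increase survives, confirm it by staining cord sections for NKp46, with spleen as a positive control.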